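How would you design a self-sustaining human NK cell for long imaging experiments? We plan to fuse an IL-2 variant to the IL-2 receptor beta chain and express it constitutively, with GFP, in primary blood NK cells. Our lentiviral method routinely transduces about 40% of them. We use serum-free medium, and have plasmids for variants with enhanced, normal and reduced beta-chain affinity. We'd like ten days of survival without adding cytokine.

With NK cells, people usually worry about gene delivery, but 40% is ample for this job.

Think instead about what changes when a receptor carries its own agonist. Finding a partner stops being difficult, so extra affinity may buy little. It might also do harm, since receptors that are engaged as soon as they are built could be taken in and broken down before contributing much. This is a plausible mechanism, and not a demonstrated one.

Your enhanced variant is the natural first choice, and the one most exposed to that risk. If it failed alone, you might decide that tethered IL-2 can't support NK cells. In mouse regulatory T cells, soluble potency can point the wrong way: a weak orthogonal IL-2 fusion maintains the cells, while a potent one leaves them essentially starved. That rests on two variants in another species, so treat it as a suspicion that your own screen must settle.

Put the reduced-affinity variant on an equal footing with the other two. Model the distance between termini, and try every ligand with several linkers that span it, including glycine-serine and CD25-derived ones. Remove cytokine, and compare phospho-STAT5 with fed and starved controls when GFP first appears and around day three. Check GFP-negative cells too, because ligands that bind native receptors can support neighbors and mask enrichment. Shortlist by GFP-positive fraction on day five divided by day one, confirm with Bcl-2 and dye dilution, and keep the ligand-linker pair that still supports the cells on day ten.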